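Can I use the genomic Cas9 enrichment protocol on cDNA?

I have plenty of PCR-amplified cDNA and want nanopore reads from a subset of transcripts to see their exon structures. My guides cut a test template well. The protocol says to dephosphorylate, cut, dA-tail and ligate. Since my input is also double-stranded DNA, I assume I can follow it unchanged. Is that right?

Reads in this assay arise when adapters ligate to the phosphorylated ends that Cas9 creates. Older ends lose their phosphates but keep their 3′ hydroxyls, which can probably still accept one strand of an adapter. Long genomic DNA has few such ends. Amplified cDNA has around twenty times more by mass, so expect insertless adapter signals in over half your pores. Washing won't cure that.

The fix is to terminate those ends before you begin. Treat 2 µg in 50 µL transferase buffer with 20 U terminal transferase, plus 0.1 mM ddGTP and 0.25 mM CoCl₂ (37 °C, two hours). Inactivate it (75 °C, 20 minutes) and bead-purify.

Then follow your protocol, inserting a thermolabile protease digestion and its heat inactivation straight after cutting. Clearing Cas9 off the DNA is worth about fourfold in yield.

The adapter state should all but disappear from your early pore display. Do check, because this is only established for abundant human repeats on R9.4.1, and small gene panels may give much lower yields and on-target rates.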